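Scores often have an uninvited contributor, and the group best supplied with it comes out ahead. I've met this twice in this week's reading.

Microbiologists judge surfactant activity from the ring around a colony sprayed with oil. But ring width also reflects how far the molecules move. A potent strain can rank low, probably because its surfactant dissolves poorly, so colony extracts need a separate test.

Psychologists credit people with noticing a change when they call a slightly altered picture "new". Failing to recall the original produces the same answer, so a poorly retrieved category can look well discriminated. The mechanisms are unrelated, but each score can be raised in two ways.

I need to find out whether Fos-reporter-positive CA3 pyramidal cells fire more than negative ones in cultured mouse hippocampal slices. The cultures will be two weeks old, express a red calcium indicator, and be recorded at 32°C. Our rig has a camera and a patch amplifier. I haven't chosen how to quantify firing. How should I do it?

Fluorescence would be my ring width or my tally of "new" answers. It grows with spike number, but also with each spike's optical yield. In CA1 slices, Fos-induced cells give smaller transients per spike despite similar kinetics and intrinsic electrophysiology. If that carries over, common inference settings would undercount positive cells, and I might miss a real excess. With an unknown mechanism and a different region and preparation, I can only suspect it.

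As with the colonies, I can get a second measurement. I'll image neighbouring positive and negative cells in current clamp, trigger single spikes and counted bursts, and compare peak and integrated ΔF/F at matched counts. If they agree, common settings are reasonable. If they differ but are roughly linear, I'll divide the positive-to-negative ratio of integrated signal per second by the corresponding ratio per spike. If that correction varies with burst size, I'll give a range.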